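A ribosome researcher would naturally expect a ribosomal protein to travel with its subunit. But EDTA, which splits ribosomes by seizing magnesium, also loosens their RNA and frees certain proteins. The standard marker RPS10 can then vanish from the very subunit it is supposed to identify.

Immunologists face something similar when they detach macrophages with warm Accutase. Prolonged treatment lowers staining of the surface protein CD11b, probably by clipping it. Both treatments do their intended job and take something extra along the way.

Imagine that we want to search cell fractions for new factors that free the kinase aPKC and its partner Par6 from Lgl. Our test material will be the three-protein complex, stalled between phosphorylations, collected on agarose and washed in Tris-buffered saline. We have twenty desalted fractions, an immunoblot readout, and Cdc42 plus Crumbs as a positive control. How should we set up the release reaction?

This test material has also been through a treatment meant to remove things, and the weakest attachments generally yield first. Like the subunit without its marker, the complex can survive incomplete. What it probably lacks is ADP, the spent nucleotide whose slow departure appears to restrain the kinase until regulators act. ATP alone then drives extensive release, and a fraction containing a real regulator would scarcely rise above background.

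For macrophages the answer is a milder harvest, but here the missing piece can simply be resupplied. Incubate the washed beads with 10 µM ADP and 10 mM MgCl₂ until longer loading no longer reduces release by ATP alone. With no intervening wash, add 100 µM ATP and each fraction, holding the ADP-to-ATP ratio constant, and follow release for 15 minutes at 16 °C. Begin the search once the preloaded beads respond weakly to ATP alone and strongly to ATP with the positive control.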